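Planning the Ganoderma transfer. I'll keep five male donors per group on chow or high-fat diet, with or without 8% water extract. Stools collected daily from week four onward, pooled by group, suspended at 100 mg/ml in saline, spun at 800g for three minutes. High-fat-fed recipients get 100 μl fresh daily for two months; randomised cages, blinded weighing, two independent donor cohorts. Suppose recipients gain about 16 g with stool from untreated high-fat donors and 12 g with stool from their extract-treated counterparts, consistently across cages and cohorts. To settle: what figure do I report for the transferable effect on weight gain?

Report about 4 g less weight gain over two months, or a 25% reduction, in high-fat-fed recipients of stool from extract-treated high-fat donors. Give the group means of 12 g and 16 g alongside it, with a confidence interval that accounts for cage, and show the two donor cohorts separately.

This is the right comparison because both recipient groups get the same diet, gavage volume and stool preparation, and both donor groups eat the high-fat diet. What differs is whether the donors received extract. Cages are randomised, weighing is blinded, and the difference repeats with independent donors.

Is week four too early to start collecting? It would be if the donors' microbiota took months to respond, but mouse gut communities usually respond to a sustained dietary change within days to a couple of weeks. Collection also continues daily, so recipients get fresh material from roughly weeks four to twelve of donor treatment and follow any later drift. If the first doses were less fully shifted, they would make the two inocula more alike, which would tend to shrink the gap and would not explain a 4 g difference. There is no reason to adjust the figure or delay collection.

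The results sentence will read: "Recipients of stool from extract-treated high-fat donors gained about 4 g (25%) less than recipients of stool from untreated high-fat donors."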